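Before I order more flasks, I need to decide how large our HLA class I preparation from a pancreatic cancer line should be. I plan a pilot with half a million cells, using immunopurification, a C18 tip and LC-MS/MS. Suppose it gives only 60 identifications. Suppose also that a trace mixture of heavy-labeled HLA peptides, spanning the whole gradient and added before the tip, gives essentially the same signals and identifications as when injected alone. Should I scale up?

Short peptide lists arise when little peptide goes in, or when the peptide that goes in is lost or hidden along the way. Hiding is a real problem in class I preparations that carry polymer or detergent. C18 passes those contaminants on, and they coelute with peptides, suppress their ionization and compete for fragmentation. With a sample like that, I would clean up by hydrophilic interaction chromatography on polyhydroxyethyl aspartamide before asking for cells.

My labeled peptides settle the matter here. They share the tip, the column and the spray with the native peptides. If contaminants were suppressing ionization, their signals would fall. If contaminants were taking up the fragmentation time, these trace peptides would go unidentified. If the C18 were losing peptides, it would lose the labeled ones too. Full signal and identification across the gradient rule out all three.

So 60 identifications would mean what it appears to mean, that too little peptide reaches the tip. I will grow 100 million cells for the main preparation and desalt on C18 as usual.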